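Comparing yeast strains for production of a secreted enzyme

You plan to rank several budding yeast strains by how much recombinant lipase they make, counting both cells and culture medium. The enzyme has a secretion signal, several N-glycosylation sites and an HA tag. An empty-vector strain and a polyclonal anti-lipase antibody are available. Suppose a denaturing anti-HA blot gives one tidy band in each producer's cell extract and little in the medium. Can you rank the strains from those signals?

First establish that anti-HA sees all the forms present. With an M3 muscarinic receptor variant carrying external HA and CLIP tags in HEK293-derived cells, Roche anti-HA blots show a minor, fast band and miss the main, mature, N-glycosylated one. That is not an established behavior of yeast enzymes, but your tag also passes through the secretory pathway. The same failure would make a good secretor look poor.

Run duplicate blots of extracts and medium, including empty-vector samples. Probe one with anti-HA and one with anti-lipase, and count only bands absent from the empty-vector lanes. Retain anti-HA if the bands and their relative strengths correspond. If it under-represents any band, switch to anti-lipase.

"Can I count on switching, and what if the lipase antibody is no good either?"

Switching works for that receptor, where an antiserum recognizing CLIP reveals both forms. Trust yours if its bands are specific and scale linearly in a dilution series. If they don't, try moving the tag and repeating the comparison with a better antibody. Meanwhile, rank active enzyme production by lipase assay.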